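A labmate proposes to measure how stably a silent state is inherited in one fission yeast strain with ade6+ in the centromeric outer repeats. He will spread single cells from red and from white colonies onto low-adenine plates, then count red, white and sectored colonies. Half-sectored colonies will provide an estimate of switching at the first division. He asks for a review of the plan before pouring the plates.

The sectors are the measurement here, and they all arise in a single genotype. A colony that is half red and half white records a change of state early in its growth, which is just what he wants to count.

Colour becomes a weaker choice when an arrayed deletion library is being ranked for follow-up. In that setting, intermediate growth without adenine is richer in known silencing genes than intermediate colour, so growth makes the better shortlist. He has no library to rank and no genes to keep or discard, so that comparison has no bearing on his design.

Adenine-free plates would also select against cells with a silent reporter and hide the pattern he needs to see. Low adenine allows both states to grow and be distinguished within one colony.

He should keep plating conditions and scoring rules the same for both starting colours, and report each colony type as a fraction of the total. The plan is sound, and he should go ahead with colour scoring.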